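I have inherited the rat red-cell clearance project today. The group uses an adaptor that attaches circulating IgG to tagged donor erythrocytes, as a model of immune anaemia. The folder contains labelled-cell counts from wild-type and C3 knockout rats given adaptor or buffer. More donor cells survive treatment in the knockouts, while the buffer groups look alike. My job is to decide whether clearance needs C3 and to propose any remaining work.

I will recommend repeating the comparison after giving both rat strains one batch of polyclonal IgG. The adaptor can only use the antibodies it finds, and rats that have always lacked C3 may offer a less effective mixture. That alone could produce the extra survival. Matching total IgG would not reassure me, since subclasses can differ enormously in what they support.

I will take pre-bleeds for subclasses, then run adaptor and buffer in each genotype, with and without supplementation. IgG goes in a day before the pooled donor cells. I will avoid monoclonals because challenge could be fatal. I have no validated rat regimen, so a pilot must confirm adaptor binding, serum IgG and when clearance finishes.

For each strain and IgG condition, clearance is 1 − (treated recovery / mean buffer recovery). I also need to see that IgG alone spares the cells. If supplemented strains still differ, a direct C3 role gains credibility. If they converge, with a tight confidence interval, I will report that C3 is not required under these conditions.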